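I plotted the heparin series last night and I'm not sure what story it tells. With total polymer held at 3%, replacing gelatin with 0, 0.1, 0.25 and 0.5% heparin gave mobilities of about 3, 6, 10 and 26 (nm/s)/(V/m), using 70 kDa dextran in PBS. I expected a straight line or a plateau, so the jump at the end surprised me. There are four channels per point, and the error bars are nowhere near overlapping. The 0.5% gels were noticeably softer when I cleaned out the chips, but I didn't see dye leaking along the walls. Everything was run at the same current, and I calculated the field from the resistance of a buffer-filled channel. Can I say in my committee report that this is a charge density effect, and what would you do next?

You can say it's consistent with a charge density effect, but you haven't isolated one. The first three points are nearly linear and predict about 17 at 0.5%, against your 26. My guess is that the softer gel has a more open network, which allows more electroosmotic flow and hinders dextran less. Large dextrans can lag small ones in crosslinked gelatin yet outrun them once an anionic polymer is added, so 70 kDa may exaggerate the rise in flow.

For the report, I'd write: "Apparent mobility of 70 kDa dextran rose about ninefold with heparin content, consistent with electroosmosis driven by fixed charge. Softening at 0.5% suggests that increased permeability and reduced sieving may also contribute."

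First, measure the resistance of gel-filled channels and recalculate the field, since equal current only gives equal field at equal conductivity and cross section. In PBS, I'd expect a modest correction.

The size effect may not hold in every gel, so check with neutral 3 and 10 kDa dextrans across the series. If the jump shrinks, it partly reflects tracer size.

Next, hold heparin at 0.25% and reduce crosslinking or gelatin until the gel is as soft as the 0.5% one. A substantial rise in mobility would support the structural explanation. Compare dextran diffusion without a field across the series, and pressure-driven permeability if you can, as that is the more direct test.

I'd also add a 0.375% point, assay retained heparin with DMMB, and use three independent batches if your four channels shared one mix. If the dextran is FITC-labelled, check a neutral version, since the label adds charge.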